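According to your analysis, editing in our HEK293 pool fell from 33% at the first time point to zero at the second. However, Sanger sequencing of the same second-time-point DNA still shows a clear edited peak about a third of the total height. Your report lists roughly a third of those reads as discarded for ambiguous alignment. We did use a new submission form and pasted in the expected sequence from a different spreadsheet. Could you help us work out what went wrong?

The zero is very likely an analysis error, and your editing is probably still about 33%. Sanger shows a third edited, and a third of the reads were discarded, so those are almost certainly the missing edited reads.

The newly pasted sequence is the main suspect. I'd check these possibilities in order:

- The expected sequence may be wrong, for example an older design or a different edit, so that edited reads fit neither reference better. Compare it base by base with the first submission and replace it if it differs.
- The new form may have put sequences in the wrong fields or supplied duplicate references, causing alignment ties. Check that the unedited and edited entries cover the same amplicon, in the same orientation, and differ only by your edit.
- The form may have changed the guide, trimming or quantification settings. If the sequences match, restore the original settings.

The quickest test is to search the raw FASTQ for about 20 bases spanning the edit, in both orientations, and do the same for the unedited version. About a third edited confirms the explanation, with no resequencing needed. If edited reads really are absent, check the sample indexes and reamplify from the DNA used for Sanger.

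Please send both forms and the Sanger trace so that both time points can be rerun with the original references and settings. Until then, leave the zero out of your results.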